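A yeast geneticist would naturally assume that a tagged gene rescuing a defect confirms the original screening hit. Yet the hit may encode a protein with an accidental foreign tail, and the tag supplies another. Both can rescue, for unknown reasons, when the normal protein cannot. I take from this that agreement means little when both tests share an alteration.

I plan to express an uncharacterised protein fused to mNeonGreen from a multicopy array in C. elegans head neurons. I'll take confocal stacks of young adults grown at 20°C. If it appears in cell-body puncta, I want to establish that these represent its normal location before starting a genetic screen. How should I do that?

My instinct is to lower the dose and retag the other end. But those versions would share an appendage, as the yeast constructs do, and could repeat whatever it causes. I might then screen for regulators of spots that the native protein never forms.

Unlike the yeast tail, this appendage can produce the result by itself. mNeonGreen is monomeric in vitro, yet forms largely immobile foci in some worm neuronal cell bodies, probably by aggregating. Even one copy gives weak foci.

So I will image unfused mNeonGreen with matching promoter, level and age. I will also compare single-copy fusions to mNeonGreen and to monomeric EYFP (A206K), which stays diffuse alone. I'll screen only if the puncta survive that exchange, are absent with free tag, and agree with antibody staining.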